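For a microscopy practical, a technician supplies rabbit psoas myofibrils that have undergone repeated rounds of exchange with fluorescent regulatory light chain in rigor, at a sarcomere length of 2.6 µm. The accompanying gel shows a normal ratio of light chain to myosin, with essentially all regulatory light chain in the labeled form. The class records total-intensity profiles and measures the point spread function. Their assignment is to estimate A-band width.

What would a rushed correction for extra central labeling get wrong? It would distort the profile. That bias concerns partial rigor exchange, where accessible sites outside overlap tend to fill first.

Can access still determine brightness here? No. The gel shows that essentially every site carries label, so the order of filling no longer matters.

How should the class proceed? Fit two uniform arms flanking a bare zone, convolved with the point spread function, and report their span. Evidence on labeling patterns is mixed across labs, so inspect the residuals as usual.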